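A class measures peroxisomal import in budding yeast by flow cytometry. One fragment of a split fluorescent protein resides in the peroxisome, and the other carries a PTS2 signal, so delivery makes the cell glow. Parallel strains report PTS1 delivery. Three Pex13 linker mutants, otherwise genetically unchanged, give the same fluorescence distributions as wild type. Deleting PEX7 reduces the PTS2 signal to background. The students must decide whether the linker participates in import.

Answering "it does not" would mistake adequate cargo delivery for undamaged transport machinery.

**1. Why can so many cells and a clean negative control still miss a defect?**

Pex7 is a reusable carrier, and cells can have much more than they need. Surplus and newly made molecules may sustain delivery even if used ones never return. Counting more cells only measures that sustained delivery more precisely, and the knockout says nothing about the size of the surplus. So far, no defect has been detected at native Pex7 abundance.

**2. How should the students redesign the experiment?**

They should test wild type and every mutant at native and low Pex7, retaining both reporters and the knockout. They can insert a tetracycline-responsive riboswitch immediately before the PEX7 start codon and induce all strains for 16 hours at 30 °C in rich medium containing 2% glycerol, 0.1% oleate and 250 µM tetracycline. Immunoblotting a single C-terminal epitope, checked for function, should confirm similar reductions of around tenfold. Wild type must still import, or the repression needs easing.

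They then compare each mutant with wild type at the same carrier level. A PTS2 deficit that emerges with PTS1 intact means the linker is required when Pex7 is limiting, whereas failure of both suggests a general fault. The approach rests on largely qualitative evidence for one motif, so they should check their cytometer readings against organelle-to-cytosol ratios under a microscope.

**3. Would such a deficit prove that recycling has failed?**

No, because inefficient entry would look the same. Using native-expression strains, they should clear lysates at 2,000g, collect organelles at 20,000g, and determine pellet Pex7 relative to total, immunoprecipitating weak samples. An excess in the mutant suggests trapping if it vanishes without Pex18 and Pex21 but largely remains without the PTS1 receptors. Showing that the carrier is inside requires protease protection.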